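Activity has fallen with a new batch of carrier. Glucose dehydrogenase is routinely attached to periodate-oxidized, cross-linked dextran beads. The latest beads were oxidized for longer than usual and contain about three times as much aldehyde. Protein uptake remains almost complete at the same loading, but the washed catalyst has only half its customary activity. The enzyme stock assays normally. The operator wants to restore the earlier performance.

Most people would first shorten the oxidation, and that is the correct response here. More aldehydes allow more bonds to each enzyme molecule, which can distort it or restrict movements needed for catalysis. Prolonged oxidation can also alter the bead structure.

Cutting back on reactive groups can make matters worse with lignin, and possibly other hydrophobic supports, probably because more enzyme then touches an inactivating backbone. Dextran is a hydrophilic polysaccharide with very low protein adsorption, so that concern does not apply. Correct the batch as follows.

1. Take fresh beads and oxidize one portion for the original time and another for half that time. Wash out all the periodate, since residues can damage the enzyme.

2. Measure the aldehyde content of both portions. Include thoroughly washed, unused beads from the faulty batch as a reference.

3. Offer all three the same amount of enzyme, for example 5 mg per gram, with matching buffer, temperature and coupling time.

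4. Determine the fraction immobilized as (starting activity − unbound activity) / starting activity. A marked drop at the shortest oxidation means that too few attachment sites remain.

5. Apply the normal reduction and washing steps, then measure the activity of each solid per gram. Express retained performance as the specific activity of attached enzyme divided by that of the stock.

6. Put the most active preparation through several reaction cycles, checking for declining rates and for enzyme in the liquid.

7. Adopt the lowest aldehyde content that gives adequate uptake and lifetime, and add both that value and the oxidation time to the batch specification.

If returning to the original aldehyde content does not restore activity, check the coupling pH, the contact time and the reducing agent dose against earlier records. There is no need to add a hydrophilic layer to these beads.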